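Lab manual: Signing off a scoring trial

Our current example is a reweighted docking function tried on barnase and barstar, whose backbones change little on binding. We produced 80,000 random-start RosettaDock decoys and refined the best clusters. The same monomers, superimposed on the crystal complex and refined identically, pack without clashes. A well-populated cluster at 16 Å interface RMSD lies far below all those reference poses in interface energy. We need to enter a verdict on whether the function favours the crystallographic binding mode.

Record a failure using the data you have.

1. Confirm the energy gap on the usual energy-versus-RMSD plot, since identical refinement makes the sets comparable.
2. Skip further searching. Replica exchange is needed when the native appears to win, because random starts may never reach its deeper rivals. Here, the 16 Å cluster already beats it, and finding more competitors cannot undo that.
3. Save that cluster and inspect its energy terms, because they may show what the new weights reward wrongly.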